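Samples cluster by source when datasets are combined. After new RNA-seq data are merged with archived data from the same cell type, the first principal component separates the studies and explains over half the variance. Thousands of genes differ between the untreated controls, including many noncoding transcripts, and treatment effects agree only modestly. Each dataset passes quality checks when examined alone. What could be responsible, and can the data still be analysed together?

This is probably a library preparation effect, and joint analysis is reasonable if each study has its own treated and control samples.

1. Poly(A) selection versus rRNA depletion best explains the noncoding differences. Compare intronic fractions, snoRNAs and, in animal cells, histone mRNAs. If they differ sharply, restrict comparisons to well-expressed polyadenylated genes.
2. Strandedness or processing may differ. Reprocess all raw reads with one pipeline and annotation, inferring strandedness per library.
3. Dose, timing or culture conditions may differ, so check the metadata and known response genes.

Estimate treatment effects separately, then meta-analyse them or fit study, treatment and their interaction in DESeq2. Use batch-corrected values only for plots. If known responders still disagree, treat the archive as supporting evidence, or prepare a few of your RNAs with its protocol to isolate the technical effect.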